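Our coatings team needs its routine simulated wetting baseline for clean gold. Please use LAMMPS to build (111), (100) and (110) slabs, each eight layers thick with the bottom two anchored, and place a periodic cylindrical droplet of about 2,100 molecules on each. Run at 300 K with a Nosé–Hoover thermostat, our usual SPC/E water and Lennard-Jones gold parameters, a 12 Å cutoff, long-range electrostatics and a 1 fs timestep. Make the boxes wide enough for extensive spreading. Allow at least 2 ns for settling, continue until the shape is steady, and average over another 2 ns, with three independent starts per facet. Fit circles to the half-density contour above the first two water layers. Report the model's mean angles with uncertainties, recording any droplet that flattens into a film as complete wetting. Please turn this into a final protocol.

My main doubt is whether there will be an angle to measure. Lennard-Jones gold fitted to the metal's surface properties attracts water strongly, so I think films are quite likely, although that depends on our parameters. The protocol already treats a film as a result, and the wide boxes guard against a finite droplet meeting its periodic image and being mistaken for one.

A shallow droplet might leave too little contour to fit. With an axis about 3 nm long, comfortably over twice the cutoff, 2,100 molecules give a cross-section near 21 nm². A 30° cap would stand about 2 nm tall, leaving enough above the two layered sheets of water. Fits will become imprecise near 10°, but by then the practical message is already very strong wetting.

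Slow spreading could pass for equilibrium, especially across the atomic rows of (110). Running until the shape is steady and comparing three starts gives reasonable protection, though the value for that facet will belong to the orientation built. The cylinder largely removes line-tension effects. Truncated dispersion and missing metal polarization do affect the angle, but they are part of the model being reported, and changing them would break comparability with our usual baseline.

I would run it as specified. Build the three eight-layer slabs in wide boxes, anchor the bottom two layers, and add the periodic cylinder of about 2,100 rigid SPC/E molecules. Use our gold parameters, Nosé–Hoover at 300 K, the 12 Å cutoff, long-range electrostatics and 1 fs steps. For each of three starts per facet, settle for at least 2 ns and until steady, then average the centered density profile over another 2 ns. Fit circles to the half-density contour above the second water layer, and report each facet's mean angle and standard error across starts, recording films as complete wetting.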